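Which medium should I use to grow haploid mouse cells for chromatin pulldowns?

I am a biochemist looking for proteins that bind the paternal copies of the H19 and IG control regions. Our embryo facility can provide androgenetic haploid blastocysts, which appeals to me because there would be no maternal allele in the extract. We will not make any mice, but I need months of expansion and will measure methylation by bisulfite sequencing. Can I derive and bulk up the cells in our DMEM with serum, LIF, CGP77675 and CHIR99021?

That medium is right for starting the lines, but you should leave it after one or two passages. During prolonged growth in serum, both regions tend to lose methylation even with those inhibitors. Your first assay could look excellent while your eventual extract contains many unmethylated copies, and you would recover proteins that bind the wrong state. Do not drop serum at plating, though, because those outgrowths fail to passage.

Here is what I would do.

1. Keep 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF present from the first day to harvest, along with penicillin/streptomycin and fibroblast feeders. Only the underlying medium changes.
2. Remove the zonae and establish outgrowths in DMEM containing 15% fetal bovine serum, plus the usual nucleosides, nonessential amino acids, glutamine and β-mercaptoethanol.
3. Once you have passaged them once or twice, switch for good to equal parts DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX. Do not add serum back for scale-up.
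4. Sort for haploid cells regularly.
5. Sequence both regions early and again at harvest. Test any tagged or single-cell clone separately, because a good parent line can contain poorly methylated cells. A high passage number alone is no reason to discard one.

Do not substitute a total methylcytosine measurement or try to rescue an old, depleted 2i line. Its genome can remethylate in this medium while its imprints stay missing.

You may be tempted to drop the feeders for cleaner extracts, but long-term feeder-free culture is untested. Remove them just before harvest, including for bisulfite samples, as their DNA carries both parental alleles. Experience is limited to a few C57BL/6 and hybrid lines up to about passage 60, so let your harvest assays decide. If you add Rasgrf1 as a target, check it independently, since it can be lost.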